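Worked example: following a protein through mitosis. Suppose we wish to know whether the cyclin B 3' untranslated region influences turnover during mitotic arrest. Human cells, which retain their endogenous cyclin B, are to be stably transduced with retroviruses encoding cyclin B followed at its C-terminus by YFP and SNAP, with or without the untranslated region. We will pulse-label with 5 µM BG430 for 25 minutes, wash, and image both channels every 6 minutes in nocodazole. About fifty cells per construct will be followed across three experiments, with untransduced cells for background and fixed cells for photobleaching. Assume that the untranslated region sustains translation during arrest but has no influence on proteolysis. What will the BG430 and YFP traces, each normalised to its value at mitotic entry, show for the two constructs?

Let's ask what a SNAP pulse-chase relies on. It works best on stable proteins in interphase cells, where the label stays attached, the tag leaves turnover alone and the chase lasts long enough. Here the label is still covalent, and the C-terminal tags leave cyclin B's N-terminal destruction box available. Nocodazole restrains the APC/C without silencing it, so we get slow degradation over hours, well sampled at six-minute intervals.

Could extra synthesis saturate that degradation and slow the loss of labelled protein? The reporter would have to add substantially to the total substrate load. At modest expression, alongside endogenous cyclin B and other substrates, that is unlikely. Endogenous cyclin B also helps hold both lines in arrest, giving us a shared window before slippage.

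We also need YFP to mature within that window. A lag of tens of minutes will delay the appearance of new protein but won't hide hours of synthesis.

We therefore expect the two BG430 traces to decline together, because they report proteolysis alone. Without the untranslated region, YFP should fall close to its BG430 trace, slightly above it if some translation persists. With the region, YFP should fall more slowly, or even plateau, opening a clear gap above BG430 as new protein replaces old.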